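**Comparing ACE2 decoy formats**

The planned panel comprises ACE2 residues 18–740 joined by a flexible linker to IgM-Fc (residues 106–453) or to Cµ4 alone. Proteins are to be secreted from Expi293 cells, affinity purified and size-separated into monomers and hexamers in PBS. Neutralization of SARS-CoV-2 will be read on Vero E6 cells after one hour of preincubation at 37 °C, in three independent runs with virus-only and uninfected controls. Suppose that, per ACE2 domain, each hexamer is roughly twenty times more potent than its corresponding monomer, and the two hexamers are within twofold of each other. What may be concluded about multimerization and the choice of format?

Let's start with what we are comparing. Each hexamer is set against a monomer made of the same polypeptide, and potency is expressed per ACE2 domain. We have therefore already allowed for the hexamer carrying more binding sites, and the twentyfold gain comes on top of that. This is what we would expect if linked ACE2 domains engage several spikes on a virion and rarely all let go together, perhaps helped by steric blocking or cross-linking of particles.

We might worry that the IgM portion destabilizes ACE2, so that we are comparing stability as well as valency. To explain the result that way, we would need about 95% of the monomer's ACE2 to be inactive while the hexamer's stayed intact, and we would need this in both formats. That is unlikely. ACE2 folds as its own unit, sits behind a flexible linker, has the same fusion partner within each pair, and should tolerate an hour at 37 °C. If crowding in the hexamer did damage it, we would be underestimating the benefit of assembly. A modest stability difference could contribute to the small gap between the two hexamers, but we are not relying on that gap.

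Could the size fractions interconvert during the assay? Tailpiece-bearing IgM assemblies are disulfide-linked within the cell, so extensive exchange is unlikely. Any hexamer carried into the monomer fraction would again shrink the apparent advantage.

We can conclude that multimerization improves neutralization roughly twentyfold per ACE2 domain in this assay, most plausibly through avidity. The Cµ4 construct is sufficient for that gain, with no evident need for Cµ2 and Cµ3. A difference within twofold is ordinary variation for neutralization assays and does not rank the hexamers. We would take a hexamer forward and choose between them on yield, homogeneity, storage stability, pharmacokinetics and desired effector functions, with Cµ4 a reasonable smaller option.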